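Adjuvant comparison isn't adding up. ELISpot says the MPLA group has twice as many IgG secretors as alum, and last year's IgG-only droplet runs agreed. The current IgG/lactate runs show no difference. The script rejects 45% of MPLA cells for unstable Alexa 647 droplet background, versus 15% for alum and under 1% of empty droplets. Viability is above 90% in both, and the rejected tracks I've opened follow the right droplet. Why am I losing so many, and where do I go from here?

My best bet is that some of your B cells, together with the lactate mix, are destroying Alexa 647, probably by oxidation. That fits the stable empties and last year's agreement without lactate mix. The affected fraction varies with immunization and tends to release more lactate, so your filter leaves two differently biased samples. That could hide a twofold difference, so I'd trust the ELISpot for now.

1. Plot whole-droplet, background and beadline intensity for rejected tracks. Falling total fluorescence points to dye damage. A falling background with a brightening beadline and steady total means strong secretors are simply depleting free probe, and the filter should allow that.

2. Split one sample per group, with and without lactate mix. Flag total losses above the median plus three standard deviations of occupied, mix-free droplets. Without mix, fading should stop and the twofold difference return. If fading persists, suspect oxidants from myeloid cells and enrich for B lineage cells, keeping the CD138-positive ones.

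3. Repeat with mix and 10 mM N-acetylcysteine, as a 30-minute pretreatment and in the droplets. Rescue supports oxidation, but use it only diagnostically, since it may alter the cells and lactate chemistry.

4. Run cell-free IgG standards in the full mix with 0 to 5 mM lactate, with and without enzymes. This tests the chemistry alone, so a clean result doesn't clear the assay.

For dye damage, take the adjuvant IgG comparison from mix-free runs. Try another label such as Alexa 488, testing it on live MPLA cells. Failing that, measure IgG and lactate on parallel aliquots.

Early frames may reveal some secretors, but record IgG in faded droplets as unmeasurable, not zero. Report rejection fractions by group alongside any reanalysis.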